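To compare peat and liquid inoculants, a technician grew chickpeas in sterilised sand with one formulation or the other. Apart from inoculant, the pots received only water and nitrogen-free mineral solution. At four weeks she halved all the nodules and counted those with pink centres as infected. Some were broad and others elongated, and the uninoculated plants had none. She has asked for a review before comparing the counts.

Go ahead and compare pink nodules per plant between the formulations, using the pot as the unit of replication. Halving and inspecting is a reasonable way to score these roots.

Colour becomes misleading when chickpea has been exposed to a cytokinin such as benzylaminopurine. That treatment can induce pseudonodules that develop pink centres without rhizobia, and infection must then be judged from cells in stained sections. These pots received only inoculant, water and minerals, so that cause is absent. The bare uninoculated roots also give no sign of contamination or of swellings arising without bacteria. A few broad nodules do not change the assessment, because shape is a weak clue and ordinary chickpea nodules vary.

She should apply the same colour criterion to both groups, list white, green and decayed nodules separately, and report the difference with a confidence interval. There is no need to add sectioning. If she later wants to compare how much nitrogen the plants fix, that will require its own measurement.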